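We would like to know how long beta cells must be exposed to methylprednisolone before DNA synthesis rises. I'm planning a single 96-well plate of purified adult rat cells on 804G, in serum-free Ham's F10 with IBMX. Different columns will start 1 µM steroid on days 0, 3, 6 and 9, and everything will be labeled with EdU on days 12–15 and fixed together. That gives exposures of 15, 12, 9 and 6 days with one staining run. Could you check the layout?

Your two shortest exposures begin on days 6 and 9, and that matters more than their length. In these conditions, rat beta cells lose their proliferative response to methylprednisolone by day 6 while remaining viable. Even nine days of steroid does not raise DNA synthesis from that starting point. Your plate would suggest that the drug needs more than nine days to act, when freshly plated cells respond in about three.

Give every group the same early start and vary the finishing day.

1. Seed one preparation across separate plates, one for each endpoint, with replicate steroid and vehicle wells on each.
2. Add 1 µM methylprednisolone or vehicle to all plates at seeding.
3. Change the medium, with fresh additions, every 72 hours.
4. Fix plates on days 3, 6, 9, 12 and 15, giving each 10 µM EdU for its last 72 hours. The first plate covers the lag, so expect the clear increase from days 3–6 onward. Continuous treatment maintains it through day 15.
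5. Store the fixed plates and stain them together, which preserves your single staining run.
6. Compare each steroid group with the vehicle wells on its own plate, since those cells are the same age.

If you also want to measure growth, count live cells on day 1 and before fixation. The treated cells should reach about 1.5 times their initial number on the last two plates.

It is still an open question whether the loss is peculiar to steroids or reflects a broader move into deep quiescence. Your staggered layout could reveal the loss, but could not distinguish those explanations. Early dosing works in either case, so start all the plates on day 0 and read the onset of the response from the successive fixation days.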